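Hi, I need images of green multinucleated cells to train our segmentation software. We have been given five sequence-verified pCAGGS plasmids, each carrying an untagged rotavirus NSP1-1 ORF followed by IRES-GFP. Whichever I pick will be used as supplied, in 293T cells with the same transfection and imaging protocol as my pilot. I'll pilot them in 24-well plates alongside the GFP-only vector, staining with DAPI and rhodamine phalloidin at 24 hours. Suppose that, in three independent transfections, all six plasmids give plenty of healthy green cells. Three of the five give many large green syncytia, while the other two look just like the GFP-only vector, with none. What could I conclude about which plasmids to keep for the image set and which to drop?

Your goal is a supply of green multinucleated cells, and the pilot uses the same plasmids, cells and protocol as the eventual image collection. That makes it a direct trial of the job you need done, so let's ask whether anything could make its outcome misleading.

Poor transfection could hide fusion, but all six plasmids give plenty of green cells. Toxicity could remove fused cells before you saw them, but the cultures look healthy. A single bad day is also an unconvincing explanation when the pattern holds across three independent transfections.

Could the three positives simply be clumps? These cells do pile up, but phalloidin outlines cell boundaries and DAPI shows the nuclei within them. The vector control would also reveal ordinary clumping or spontaneous fusion, and it has no syncytia.

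The two negatives are less clear biologically. GFP is translated separately through the IRES, so green cells do not prove that NSP1-1 accumulates or reaches the membrane. Those proteins might also fuse another cell type, or need more time. Such possibilities would matter if you wanted to claim that they cannot cause fusion. However, you will use the plasmids as supplied under these exact conditions, so every explanation leads to the same practical result. Adding tags or running blots would not change your choice.

Given that outcome, I would keep the three plasmids that produce syncytia and drop the other two from the image set, with no further experiments. The GFP-only wells already provide unfused examples if your software needs them. Just record the dropped pair as giving no syncytia in 293T cells at 24 hours under your protocol, which is all the pilot shows. I would be very confident in that selection, because you would have seen each plasmid succeed or fail three times at precisely the task you want it for.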